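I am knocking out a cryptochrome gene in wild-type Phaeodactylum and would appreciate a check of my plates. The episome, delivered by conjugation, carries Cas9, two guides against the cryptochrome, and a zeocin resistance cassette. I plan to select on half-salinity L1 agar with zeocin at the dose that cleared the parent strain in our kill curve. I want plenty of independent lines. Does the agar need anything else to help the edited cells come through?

Your recipe is fine as it stands. A supplement matters when you recover APT knockouts on 10 µM 2-fluoroadenine, where 5 µg/ml adenine markedly raises the yield. Your guides leave APT intact and you are selecting with zeocin, so that reason does not apply, and adenine could inhibit the cells you want. Pour the usual antibiotic plates, spread several dilutions, and include a control that received no episome. Then restreak resistant colonies and genotype both cryptochrome alleles, because zeocin resistance only shows that the marker arrived.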